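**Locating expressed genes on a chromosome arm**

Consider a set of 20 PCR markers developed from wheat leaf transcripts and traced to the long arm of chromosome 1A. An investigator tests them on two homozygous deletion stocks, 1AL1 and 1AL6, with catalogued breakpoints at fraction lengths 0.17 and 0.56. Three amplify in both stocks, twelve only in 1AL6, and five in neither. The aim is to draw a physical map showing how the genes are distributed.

A wheat cytogeneticist would notice that twelve placements depend on a band in 1AL6. This stock retains some markers that are missing from 1AL3, even though 1AL3 breaks farther out, at 0.61. Amplification shows only that a sequence exists somewhere in the plant. Drawing all twelve between 0.17 and 0.56 could therefore crowd the middle of the map with genes from the outer 39% of the arm.

The remedy is to add 1AL3 and first establish that losses are nested, meaning that each shorter arm lacks everything a longer one lacks. Score all 20 markers, plus several well-spaced distal standards, on the three stocks. A stock that repeatedly violates this order at several markers cannot supply a boundary. Because the evidence on 1AL6 is slight and its error rate unknown, this comparison should be made on the seed actually in use.

Draw the map from 1AL1 and 1AL3. Markers retained by both lie between the centromere and 0.17, those retained only by 1AL3 occupy 0.17–0.61, and those lost from both occupy 0.61–1.00. Leave the twelve unbinned until then, and afterwards check for broad agreement with linkage order.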